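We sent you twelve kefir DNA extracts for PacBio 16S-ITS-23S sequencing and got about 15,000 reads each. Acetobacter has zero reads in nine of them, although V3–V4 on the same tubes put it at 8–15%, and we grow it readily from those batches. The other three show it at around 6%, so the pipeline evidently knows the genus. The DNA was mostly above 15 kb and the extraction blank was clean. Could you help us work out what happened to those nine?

Those nine are false negatives, most likely because they carry a different Acetobacter species or strain that our workflow misses. Long amplicons can lose an abundant genus in some samples while detecting it in others, so the three positives only show that we recover the strains in those tubes. You would expect over 1,000 reads each, so depth cannot explain zero, and your DNA is long enough.

Not every workflow has such dropouts, and the cause here needs checking. The quickest test is for us to search the unfiltered reads for Acetobacter using only their 16S portion, then follow any matches through the pipeline.

- If they are present, the first suspect is the length filter, because Acetobacter has a long ITS that varies between strains. They could also have been lost at denoising or chimera removal, or left unclassified. Adjusting that step recovers them without resequencing.
- If they are absent, suspect a mismatch at a primer site, particularly in the 23S, which V3–V4 never tests. We would reamplify with an alternative or more degenerate primer.
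- Less likely, the strain has separated or interrupted rRNA genes that prevent this product forming, which would call for full-length 16S instead.

If the search finds nothing, please send isolates from two affected batches and one that worked. We can run both full-length 16S and operon PCRs on each. A 16S band without an operon band confirms an amplification problem, and sequencing that isolate's genome would show why.

Meanwhile, keep the remaining extracts, use V3–V4 for Acetobacter abundance and check those tables for other genera we missed. Treat those zeros as missing data, which also inflate the other taxa's percentages.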